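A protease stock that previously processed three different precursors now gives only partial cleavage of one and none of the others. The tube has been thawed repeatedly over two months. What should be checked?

Check the stock's remaining activity first, because repeated thawing has most likely inactivated much of it. A weakened enzyme often still cuts its best substrate while appearing to fail on poorer ones, so this pattern needn't mean that its specificity has changed.

The quickest test is to compare it with an unthawed aliquot or fresh preparation, using freshly made buffer and the precursor that is still cleaved. Run each enzyme at the usual amount and at three and ten times that, sampling at about 10, 30 and 60 minutes. Include a control without enzyme and keep the storage buffer contribution equal. If only the fresh enzyme works normally, discard the old tube. If no fresh enzyme is available, recovery of cleavage at higher doses supports low activity, although it won't distinguish a bad stock from bad buffer.

If fresh buffer rescues the old stock, the reaction mix was at fault. Check its pH at the assay temperature and whatever the enzyme depends on, such as fresh DTT for a cysteine protease or the correct metal for a metalloprotease.

If both enzymes fail, look at what the precursors share, such as a new translation mix or purification buffer carrying EDTA, inhibitors or denaturant. Test a batch that worked before, or desalt the current one. If that doesn't help, the whole enzyme batch may have deteriorated and should be replaced.

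To see whether the old stock is salvageable, spin a little at top speed in a cold microcentrifuge for 10 minutes and compare total and supernatant on a gel. Loss from the supernatant indicates aggregation, while new smaller bands suggest self-digestion, and neither is worth trying to reverse.

Snap-freeze the replacement in single-use aliquots, typically with 10 to 20% glycerol, and store it at −80 °C. Record a time course on the most difficult precursor now, since that will give the earliest warning of any future decline.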